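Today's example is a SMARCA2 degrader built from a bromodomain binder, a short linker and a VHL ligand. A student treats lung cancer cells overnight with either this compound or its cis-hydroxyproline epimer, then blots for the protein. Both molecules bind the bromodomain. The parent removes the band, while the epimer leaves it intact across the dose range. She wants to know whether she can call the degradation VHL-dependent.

Compare the epimer lanes with vehicle, after normalizing to the loading control, at the doses where the parent works. If the protein stays at vehicle levels across replicates, she has the standard evidence for VHL dependence, and she can report it.

When would that reading get us into trouble? It becomes risky when a molecule also recruits a second ligase, such as CRBN. Inverting the stereocenter can increase how much compound builds up in cells, and the surviving arm can turn that surplus into degradation. The epimer then looks as good as the parent, and VHL gets too little credit. For such a molecule, you would test the parent with and without VHL in the cells and check exposure separately.

But look at her parts list. There is one ligase ligand. Once it is disabled, there is no second arm to profit from any extra compound, and her question needs only a yes or a no. She should plot both curves, give the parent's DC50 and Dmax, and present the epimer as her negative control.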